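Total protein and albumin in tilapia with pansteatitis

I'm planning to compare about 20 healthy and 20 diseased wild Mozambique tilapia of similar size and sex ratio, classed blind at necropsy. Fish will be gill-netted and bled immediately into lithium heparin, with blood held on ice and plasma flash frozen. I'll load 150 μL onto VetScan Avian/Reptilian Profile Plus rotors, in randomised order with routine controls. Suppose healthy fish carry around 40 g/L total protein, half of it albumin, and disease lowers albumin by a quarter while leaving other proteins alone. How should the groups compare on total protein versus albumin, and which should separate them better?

These rotors are designed for birds and reptiles, so the first question is whether their chemistry suits fish. Total protein is measured by the biuret reaction, which detects peptide bonds in any species. Albumin is measured by dye binding, which can give a species-dependent bias, but both groups are the same species and would share it. Your expected concentrations are within the working range, and analytical scatter of roughly a few percent is small beside a 25% fall. The rotor is therefore unlikely to alter the comparison.

Albumin should drop from about 20 to 15 g/L. The other proteins stay at 20 g/L, so total protein should drop from about 40 to 35 g/L, or 12.5%.

Albumin should separate the groups better. Both measures carry the same 5 g/L difference, but total protein also carries the fish-to-fish variation in globulins, which adds noise without adding signal. Expect lower means for both in diseased fish, with more overlap between the groups for total protein.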